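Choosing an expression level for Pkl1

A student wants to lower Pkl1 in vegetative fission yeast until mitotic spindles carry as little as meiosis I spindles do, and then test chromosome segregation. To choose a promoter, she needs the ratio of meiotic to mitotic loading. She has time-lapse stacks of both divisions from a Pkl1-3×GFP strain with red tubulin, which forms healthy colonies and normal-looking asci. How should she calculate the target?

Most people would average GFP over each division and take the ratio. Consider what generates that signal.

Integrated green fluorescence is G = aρM, where M is microtubule mass, ρ is motor density and a is a brightness constant. Tubulin fluorescence is T = bM. With matched labeling and imaging, G/T is therefore proportional to ρ, canceling the extra tubulin in meiosis.

However, ρ belongs to whatever spindle the fusion produces. Even in healthy-looking strains, expect Pkl1-3×GFP to give meiosis I a shorter spindle, a longer metaphase and anaphase protrusions. That disturbance differs between divisions, so it cannot be assumed to cancel.

It follows that usable frames must match untagged cells. Film both strains each minute through breakdown in rich-medium mitosis, mating-medium mitosis and meiosis I. Compare duration, length, velocity and protrusions phase by phase. If assembly matches, integrate background-subtracted line scans from sum projections one minute before the plateau, and calculate:

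Target = (G/T in meiosis I) / (G/T in mitosis).

The target remains provisional, since native Pkl1 may load differently.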